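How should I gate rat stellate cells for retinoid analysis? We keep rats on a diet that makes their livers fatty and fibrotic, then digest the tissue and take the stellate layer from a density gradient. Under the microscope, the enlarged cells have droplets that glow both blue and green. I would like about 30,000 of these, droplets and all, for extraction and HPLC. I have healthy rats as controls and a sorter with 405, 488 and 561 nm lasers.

Best answer: The usual choice is the greenest, most granular corner of the plot, since droplets scatter light. In fatty, fibrotic mouse liver, however, that corner mostly yields opaque cells that glow throughout the cytoplasm and lack discrete droplets. They still pass a fluorescence purity check. You need an upper limit on side scatter.

1. Fit a 100 µm nozzle and run at about 25 psi. Remove debris on logarithmic forward and side scatter, then exclude doublets. A SYTO16-stained aliquot will locate the cells if they are hard to find.
2. Display side scatter on a linear axis against log green fluorescence (488 nm excitation, about 513/26 emission). A log axis squeezes together the bands you need to separate. Take scatter from the 561 nm laser if you can, to avoid any contribution from droplet fluorescence excited at 488 nm.
3. Place the green threshold above your healthy controls and the dim population.
4. Split the bright events into medium and high scatter bands, and sort a little of each.
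5. Classify 100–200 cells per band as intact, opaque or non-fluorescent, using phase contrast and green fluorescence. The intact fraction, f, is the number glowing only in distinct droplets divided by all cells counted.
6. Cap the gate where opaque cells start to dominate and collect the medium band. Try a lower cap if too many remain.
7. For N intact cells, sort at least N/(f × r) events, where r is your measured recovery. Plan on only about half being intact, so allow 60,000–90,000 events before handling losses.

Inspect the collected cells and extract that day, because opaque cells become more common in culture. Your extract will include some regardless, so report f with the HPLC values. This boundary rests on one mouse diet model and one sorter, so let steps 4 and 5 decide whether it holds in rats.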